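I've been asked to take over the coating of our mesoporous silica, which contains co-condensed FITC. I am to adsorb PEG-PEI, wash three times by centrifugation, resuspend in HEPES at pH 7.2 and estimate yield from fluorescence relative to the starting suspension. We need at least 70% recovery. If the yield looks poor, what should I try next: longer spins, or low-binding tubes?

Before chasing lost material, I notice that my yardstick goes through the very process that I'm assessing. If processing weakens a signal at its source, the bookkeeping records a loss although nothing has left. I remember this from DNA packaging assays, where some polymers dim the indicator dye on their own and so appear to shield more of the DNA than they do.

For me the process is coating and the yardstick is embedded fluorescein. I would have predicted brightening, since a positive surface should repel protons. In fact PEG-PEI can reduce the signal roughly 5- to 20-fold, probably because it holds protons near the dye, though neither the range nor the explanation is well tested. Perfect recovery could look like 5 to 20%, and no change of tube would help.

So the next thing to try is a different measurement. I'll take a bare control through the same washes, save the supernatants, and compare brightness at equal silica concentration, established independently by silicon analysis, before and after a night in 1 M NaOH. A ratio that climbs towards one would implicate the dye's surroundings, while a remaining gap would send me to the supernatants for lost dye. Later samples will be dissolved the same way and read at 490/520 nm against digested standards of their own formulation.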